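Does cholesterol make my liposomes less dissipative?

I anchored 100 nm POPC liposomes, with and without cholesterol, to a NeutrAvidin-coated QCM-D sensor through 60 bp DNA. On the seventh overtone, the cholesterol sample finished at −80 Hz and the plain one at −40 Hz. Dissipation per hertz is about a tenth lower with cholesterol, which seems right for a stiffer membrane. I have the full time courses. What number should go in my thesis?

Best answer: Doubled binding alone would produce that difference. With tethered liposomes, |Δf| tracks coverage but ΔD follows roughly coverage^0.85, so dissipation per hertz falls as |Δf|^−0.15. Extrapolating to zero won't help, because there is no reachable limiting value. That approach suits directly adsorbed particles.

Report a from ΔD = a|Δf|^0.85. Zero both signals just before liposome binding, then plot ΔD/|Δf|^0.85 against |Δf|, leaving out the noisy start. Check that each curve is flat, and read its height as a. If the heights match, these data show no cholesterol effect.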